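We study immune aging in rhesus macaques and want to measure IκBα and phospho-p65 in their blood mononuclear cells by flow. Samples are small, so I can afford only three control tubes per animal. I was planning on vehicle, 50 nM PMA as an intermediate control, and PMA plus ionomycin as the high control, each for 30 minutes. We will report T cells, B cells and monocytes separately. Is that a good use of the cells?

Spend the three tubes on vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS, and treat PMA as your lymphocyte positive control. In human cells, 30 minutes of PMA by itself moves essentially every T and B cell, because protein kinase C turns on IκB kinase without an ionophore. You therefore cannot count on it for an intermediate response. Monocytes are the gap in your design, as they respond strongly to LPS but not robustly to PMA in this assay.

The human evidence is limited and may not transfer to macaques, so begin with a pilot.

1. Verify that your clones recognize rhesus cells after fixation and methanol treatment.
2. Stimulate for 30 minutes at 37°C and fix immediately.
3. Compare each lineage with the same lineage in vehicle, looking for lower IκBα together with higher phospho-p65. Judge movement of the whole peak, since overlapping tails make percent-positive gates undercount responders.
4. If a sizable group of T cells fails to move, rule out bad PMA, cool incubation and fixation problems before inferring a species difference.

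Ionomycin could still alter shift size, which one extra pilot tube can test.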